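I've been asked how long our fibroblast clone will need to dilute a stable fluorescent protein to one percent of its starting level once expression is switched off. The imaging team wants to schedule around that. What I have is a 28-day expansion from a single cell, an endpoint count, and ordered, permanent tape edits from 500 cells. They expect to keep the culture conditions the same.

If degradation and cell death are negligible, the wait is ln(100)/r, with r the net growth rate. So I really need r. Overestimating it twofold would bring them in when a tenth of the protein remains.

That could happen if I kept a UPGMA topology and re-estimated its branches with an editing model. Cells stuck in the wrong clade plausibly make ancestors seem unedited and divisions seem early.

I'll therefore sample trees and dates together in SciPhy, fixing the origin at 28 days and allowing per-tape rates and unequal insertion probabilities. If the queue prevents that, I'll rescale order-aware UPGMA branches by 28/root height and fit birth-death-sampling on fixed dates, noting the missing tree uncertainty.

I'll also estimate the sampling fraction, since forcing 500/count could shift r, and run the forced version alongside.

Before converting r's interval into dates, I want exp(28r) near the endpoint count and ln(2)/r reasonable for fibroblasts. There is too little evidence to assume the errors' size or direction in our cells.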